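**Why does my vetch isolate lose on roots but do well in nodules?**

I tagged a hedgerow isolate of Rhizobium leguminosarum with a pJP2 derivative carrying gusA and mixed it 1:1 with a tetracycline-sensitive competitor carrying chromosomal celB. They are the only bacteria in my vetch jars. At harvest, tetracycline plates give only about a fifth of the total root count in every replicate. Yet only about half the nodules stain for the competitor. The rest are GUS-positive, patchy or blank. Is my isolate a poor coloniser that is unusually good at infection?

Possibly, but those blank and patchy nodules suggest that it is losing the plasmid. RK2 par genes do not guarantee stability in wild isolates. Cells without the plasmid disappear from your tetracycline count and inflate the competitor's, and they can do so very reproducibly.

Grow the tagged isolate alone without tetracycline, both in broth for about 20 generations and on vetch until your usual harvest. Recover colonies on plain agar and patch at least 100 from each onto tetracycline. The fraction that grows is the retention, r.

If you find loss, run strain-specific PCR on sensitive colonies from the mixed jars, because patching cannot tell you whose they are. Without PCR, estimate your isolate's share as resistant/(r × total), using the vetch value of r. Your one fifth would need r near 0.4 to conceal an even contest. Higher retention would leave some real disadvantage, so measure before blaming the vector for everything.

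You can assign the blank nodules to your isolate, since the competitor has its own stable stain marker and no other rhizobia are present.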